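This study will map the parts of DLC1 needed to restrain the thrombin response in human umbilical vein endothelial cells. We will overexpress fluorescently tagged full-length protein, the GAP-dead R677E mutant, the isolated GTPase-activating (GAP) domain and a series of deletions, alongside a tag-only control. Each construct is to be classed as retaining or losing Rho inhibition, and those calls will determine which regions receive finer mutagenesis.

Constructs will be classified by live imaging of expressing cells. Full-length DLC1 blocks thrombin-induced Rho activation at the basal membrane in this system, but whole-culture pull-downs still show RhoA activation. A map based on lysates could therefore score even the intact protein as inactive.

Cells expressing low levels of the active-Rho sensor dT-2xrGBD will be recorded by total internal reflection fluorescence at 10-second intervals, for 3 minutes before and 12 minutes after thrombin. The endpoint is mean intensity within the tracked footprint at 2 minutes, divided by that cell's mean baseline. Constructs will be compared at similar expression, with independent cultures as replicates and with vehicle and inert membrane marker controls.

Tag-only cells should rise by about half. The block needs GAP activity but not focal adhesion recruitment, so R677E will be the inactive reference and the cytoplasmic GAP domain a second active reference. Adhesion enlargement and nuclear YAP will not serve as substitutes, since both responses persist despite the block.

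Well-expressed deletions that restore the sensor response towards the R677E level will advance to finer mutagenesis.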